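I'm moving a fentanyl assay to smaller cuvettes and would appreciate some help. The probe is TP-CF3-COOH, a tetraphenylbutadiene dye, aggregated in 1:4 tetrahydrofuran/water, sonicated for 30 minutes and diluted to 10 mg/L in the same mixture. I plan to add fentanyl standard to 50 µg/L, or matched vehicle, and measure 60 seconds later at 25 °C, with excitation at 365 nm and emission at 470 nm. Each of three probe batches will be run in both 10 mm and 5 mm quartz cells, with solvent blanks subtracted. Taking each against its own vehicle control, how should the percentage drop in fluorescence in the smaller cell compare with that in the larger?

Let's imagine that the two cells give different percentage drops although the blanks and vehicle controls look fine. We would need something that appears only with fentanyl and depends on path length. One candidate is the drug absorbing excitation or emitted light, which would mimic quenching more strongly in the larger cell.

We can put a size on that. Fentanyl at 50 µg/L is about 0.15 µM, and it has essentially no absorption at 365 or 470 nm. Even granting it an extinction coefficient of 10,000 per molar per centimetre, we get an absorbance of only 0.0015 across 10 mm. That changes the signal by well under 1%, so we can dismiss it.

Working further back, we reach the dye aggregates, which may absorb and scatter appreciably. Their attenuation is shared by each sample and its vehicle control, so it cancels in the ratio. To escape that cancellation, fentanyl would have to change the suspension's extinction substantially. With roughly one drug molecule per hundred or more dye molecules, and only 60 seconds of contact, that is unlikely to matter much. The concentrations, solvent, temperature and timing that govern quenching are the same in both cells.

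We should therefore expect essentially the same percentage drop in the 5 mm and 10 mm cells, within measurement scatter. Raw fluorescence may be lower in the smaller cell, depending on the instrument's geometry, but halving the path length should not halve the fractional response.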